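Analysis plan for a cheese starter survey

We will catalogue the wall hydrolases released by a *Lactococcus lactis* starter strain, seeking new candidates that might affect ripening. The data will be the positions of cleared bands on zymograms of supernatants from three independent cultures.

We will use autoclaved starter cells and a poorly cross-linked derivative, each acid-stripped and unstripped, with 72 hours of renaturation. Standard parental walls miss AtlE in *Enterococcus faecalis* JH2-2, while autoclaved weakened cells expose it. The role of cross-linking versus processing is unresolved, and any benefit in *Lactococcus* needs checking. Both stripping conditions are included because, in suspension, acid-treated walls suit some enzymes but resist AtlE. Blanks will be recorded as "not detected", and reproducible bands on any substrate will enter the catalogue.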